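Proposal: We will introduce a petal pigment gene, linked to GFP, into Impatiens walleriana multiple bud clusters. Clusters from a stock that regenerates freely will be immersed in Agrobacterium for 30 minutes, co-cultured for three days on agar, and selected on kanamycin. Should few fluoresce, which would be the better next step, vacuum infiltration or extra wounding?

Review: Poor regeneration is the usual objection to such projects, but your stock regenerates freely. My concern is that both fallbacks keep a time limit inherited from other systems. Until enough time has passed, a process with a long lag cannot be told from a failed one. Impaired versions of bacteria-bursting enzymes get labelled inactive in this way, because the assay ends before they begin clearing the suspension.

Here the limit is the three-day co-culture. It will give few fluorescent shoots, and you would conclude that the bacteria cannot get in, then injure good tissue to help them.

I would try neither yet. These clusters transform well only with six or seven days of co-culture, for reasons not established, so make six days your starting protocol. Replace the agar with filter paper carrying about 40 µL of inoculation medium, with ten clusters per 100 mm dish, at 24°C in darkness. Paper this dry holds back overgrowth for as long as ten days, so the two changes must be adopted together.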